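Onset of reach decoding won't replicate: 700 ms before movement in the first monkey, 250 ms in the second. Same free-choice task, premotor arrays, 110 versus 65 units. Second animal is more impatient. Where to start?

Start by matching the unit counts. The time at which decoding becomes significant depends on signal strength, so the same slow ramp crosses threshold later with 65 units than with 110. Draw 65 units from the first monkey a few hundred times, match trial counts per target, and rerun the identical analysis. If the onsets slide towards 250 ms, sensitivity could explain the gap. Equal counts don't guarantee equal tuning, so also compare subsets matched for accuracy around movement, keeping below ceiling.

Next comes the impatience, which could produce a real difference. If the second monkey moves 350 ms after the targets appear, it has little opportunity to show a plan at 700 ms. Plot both animals' times from target appearance to movement, and realign decoding to target appearance. Similar onsets in that alignment would suggest that both choose promptly and the first just waits longer. Then compare trials with overlapping waiting times. The quickest telling check is whether the second monkey's slowest third of trials shows an earlier onset relative to movement.

I would also question the 700 ms. In free choice, monkeys often repeat or alternate, so lingering activity from the previous reach can predict the next. See how well previous choice and reward predict the current choice, and decode with those balanced. Check hand position and gaze for early leaning, too.

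Throughout, use the same velocity criterion for movement onset and the same trailing bins, say 50 ms wide in 10 ms steps. Compare whole curves and time to half of the peak above chance, bootstrapped over sessions, since that depends less on statistical power than the first significant bin does.

If the gap survives, compare each population's autocorrelation time during waiting. Slower activity stays decodable further back from movement, even without an earlier decision. To see whether that matters here, run your decoder on simulations matching each animal's dynamics and waits, with randomly timed reaches whose direction is set by the activity at that instant. If that reproduces both curves, the onsets don't show that one monkey decides earlier.

Array placement is also a plausible contributor, as preparatory activity varies across premotor cortex. You could train the second animal on an enforced variable delay of roughly 0.8 to 1.2 seconds, though that changes the task if free timing matters. Otherwise, report that choice is decodable before movement in both, and give the onsets separately, without calling them decision times.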